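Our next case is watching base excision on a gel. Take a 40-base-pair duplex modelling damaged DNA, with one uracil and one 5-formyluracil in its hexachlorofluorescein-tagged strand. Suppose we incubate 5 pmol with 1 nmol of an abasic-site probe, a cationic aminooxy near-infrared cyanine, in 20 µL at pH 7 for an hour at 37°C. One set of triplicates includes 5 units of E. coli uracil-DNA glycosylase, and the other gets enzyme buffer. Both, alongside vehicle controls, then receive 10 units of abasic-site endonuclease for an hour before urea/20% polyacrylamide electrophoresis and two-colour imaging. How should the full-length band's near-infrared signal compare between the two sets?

The probe starts at 50 µM, a 200-fold excess over duplex. As a hydrophobic cation it may associate with undamaged DNA, but that binding would have to survive urea, strand separation and electrophoresis to mark the band. Little should remain.

Covalent attachment does survive. Glycosylase converts uracil into an abasic site, whose open-chain aldehyde forms the intended oxime. However, 5-formyluracil already carries an aldehyde, exposed in the major groove and reactive towards aminooxy reagents. E. coli uracil-DNA glycosylase does not appreciably remove it, so it can be labelled in both sets. It would have to react far more slowly than the abasic site to be negligible, whereas broadly comparable reactivity is likelier.

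The endonuclease then determines which labels remain at full length. Without glycosylase, essentially every strand stays intact. With glycosylase, probe-capped abasic sites should resist cleavage, while uncapped strands are cut and carry any formyluracil label into a shorter band. If a is the fraction of abasic sites capped and f is the fraction of formyluracil labelled, the full-length signals are proportional to f without glycosylase and a(1 + f) with it.

Both full-length bands should therefore fluoresce in the near infrared. The glycosylase set should be roughly twice as bright if both sites label efficiently, and closer to equal if both label partially or the dyes quench each other. The exact ratio depends on the two reaction rates, but the buffer set will not be a dark blank. A matched duplex with thymine replacing 5-formyluracil would isolate the excision-dependent signal.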